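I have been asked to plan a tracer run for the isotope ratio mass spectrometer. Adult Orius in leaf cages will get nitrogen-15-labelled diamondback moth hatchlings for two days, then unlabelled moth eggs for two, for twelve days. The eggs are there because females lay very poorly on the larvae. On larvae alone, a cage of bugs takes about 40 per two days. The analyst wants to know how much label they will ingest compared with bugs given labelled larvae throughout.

My first thought is half, since the label is available half the time. But that assumes a bug coming off eggs is as hungry as one that has had only poor food. It probably has reserves enough to sit out two days, and will leave most larvae alone even with nothing else in the cage.

First, I will check fecundity on each food alone. A large gap, which we seem to have, is the reason to expect a strong drop in feeding.

Second, I need intake per larval period, r × B. Here B is 40, and r, the share of that intake which persists under alternation, starts at 0.3. That makes 12 larvae per period, or 36 over three periods.

Third, relative intake is r × f, with f the fraction of time on larvae. So 0.3 × 0.5 gives 15%, or 36 larvae against 240. Ingested label should follow if the larvae are drained equally thoroughly. I will ask whether that much is detectable, since retained label will be lower still. Serving both foods together would not help, as r would then be nearer 0.1.

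Fourth, I want cages with larvae only, eggs only, no prey, and eggs alternating with no prey. If the last group does as well as my alternating group, the larvae contribute little nutrition. Half the alternating cages will start on each food.

Fifth, my r is borrowed from narrow evidence, so I will pilot several cycles. Every cage due larvae gets 60, and I must label enough for all those offered. At each change I will count live larvae and dead bugs, using bug-free cages to correct for escapes and background deaths. Corrected intake under alternation divided by intake on larvae alone gives my own r.

For now, I will tell the analyst to plan around 15%.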